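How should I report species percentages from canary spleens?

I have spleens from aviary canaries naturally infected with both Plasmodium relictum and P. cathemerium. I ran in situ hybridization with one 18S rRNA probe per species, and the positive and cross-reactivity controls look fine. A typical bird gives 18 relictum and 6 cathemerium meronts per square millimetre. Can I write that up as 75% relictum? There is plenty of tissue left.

You need one more stain before you can say that. Your 75% assumes that both probes find the same fraction of their targets, and probes can pass your controls while missing meronts in co-infected tissue.

Take four serial sections from each canary for the relictum probe, a Plasmodium genus probe, the cathemerium probe, and haematoxylin and eosin. Count the same regions, leaving out blood stages. Do this for all the birds, since the losses are inconsistent, and repeat some genus sections to see how much counts wander by chance.

Suppose the genus density comes out near 24. Your two probes then account for it, and 75% is reasonable. Suppose instead that it is 48. Half the meronts are now unassigned, and relictum's share could be anywhere from 18/48 to 1 − 6/48, or about 38% to 88%, before sampling error. Either species might be the commoner one.

In that case, publish the range and the unassigned fraction. Don't split the missing meronts three to one, as that restores the original assumption. The range itself holds only if the genus probe sees both species equally and no third species is present.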